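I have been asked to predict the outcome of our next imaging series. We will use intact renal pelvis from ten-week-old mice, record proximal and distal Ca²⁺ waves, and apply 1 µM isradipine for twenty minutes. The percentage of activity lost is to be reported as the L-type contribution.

That percentage comes from a single reagent at a single dose. Anything else it suppresses will be counted under its intended target. I remember that catalase, used to remove honey's peroxide, also weakens antibacterial methylglyoxal, making peroxide look too important.

My equivalent is isradipine's inhibition of T-type channels. I expect complete loss of visible waves, but "100% L-type" could be an overstatement.

With 1 µM nicardipine, frequency and propagation would barely change. That might reflect less sensitive Cav1.3 channels, so it would not exclude L-type involvement either. Both explanations remain untested. I will request parallel series of both dihydropyridines, from 1 nM to 10 µM in tenfold steps, alongside the selective T-type blocker TTA-A2 and time-matched vehicle.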